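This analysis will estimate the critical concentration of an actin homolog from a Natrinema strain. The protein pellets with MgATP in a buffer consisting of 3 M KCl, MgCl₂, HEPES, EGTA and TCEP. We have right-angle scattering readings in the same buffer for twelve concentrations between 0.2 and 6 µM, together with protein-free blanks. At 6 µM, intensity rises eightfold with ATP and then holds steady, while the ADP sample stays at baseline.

The eightfold, ATP-specific rise shows that this polymer is readily detected in plain buffer. A crowding agent such as PEG 8000 is called for when a halophilic actin pellets but yields no scattering signal. That does not apply here, so we will analyze the existing readings directly. Blank-corrected plateau intensities will be fitted by least squares to I = b + m·max(0, C − Cc), where C denotes total protein, b the baseline and m the slope. We will require several points below the breakpoint, Cc, and report it as the apparent critical concentration.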